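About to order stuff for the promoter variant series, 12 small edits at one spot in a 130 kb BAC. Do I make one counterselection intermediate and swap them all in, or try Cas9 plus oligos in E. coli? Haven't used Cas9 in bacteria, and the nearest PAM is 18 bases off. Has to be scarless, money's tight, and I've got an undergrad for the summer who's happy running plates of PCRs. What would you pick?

I'd make one counterselection intermediate. You build it once, and each variant then costs an oligo and some screening. With Cas9, edits that far from the PAM probably won't prevent recutting, and a blocking mutation would leave a scar in your promoter.

Use galK if you have SW102, as its background tends to be manageable, or rpsL-neo in a streptomycin-resistant host if you want faster plates. Replace the whole stretch covering the 12 edits, using 50-base arms. Restreak, verify by junction PCR and digest, and freeze the clone. With rpsL-neo, orientation can affect BAC stability at some loci. If you buy only one primer pair, pointing it against the gene is a reasonable guess, but flip it if correct clones are absent or unstable despite working controls.

For each swap, order a desalted oligo of about 100 bases with the edit central and at least 40 bases of homology on each side. The lagging-strand version works better, so test both strands on one variant before ordering the rest. For SW102, grow at 32°C, induce for 15 minutes at 42°C, and electroporate about 200 ng. Recover for four hours, wash in M9 salts, and plate on glycerol minimal medium with 0.2% 2-deoxygalactose, alongside a no-oligo control.

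Have your undergrad screen 16 to 24 colonies per variant with flanking primers. Cassette loss can also mean a deletion, so sequence two or three with the right band size and digest the keepers. All twelve will look identical on a gel, so label carefully. If one proves stubborn, use a double-stranded donor with longer arms.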